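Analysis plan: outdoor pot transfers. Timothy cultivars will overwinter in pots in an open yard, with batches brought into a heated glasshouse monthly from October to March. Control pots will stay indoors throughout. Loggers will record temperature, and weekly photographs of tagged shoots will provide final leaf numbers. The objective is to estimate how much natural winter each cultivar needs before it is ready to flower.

The primary outcomes will be days from transfer to heading and the proportion headed within about 100 days. Plants without heads will remain in the report. Leaf number will be secondary, because in timothy it frequently holds steady while cold transforms flowering. A level trend will never be scored as no response.

Lamps and blackout screens will hold every batch at 16 h, with temperatures of 15–20 °C. Otherwise, lengthening spring days could be mistaken for accumulated chilling. Northern cultivars that need winter at 16 h may dispense with it at 20 h, so all conclusions will name the photoperiod.

Photographs cannot reveal whether an extended stem hides a vegetative apex. We will therefore classify tillers by hand as vegetative, elongating or generative, dissecting where necessary. We will calculate 100 × generative tillers / total tillers separately for main and side shoots.

Cultivars heading only after exposure will be called cold-requiring, those improved by it facultative, and those heading equally well without it unresponsive. Sufficient winter is the exposure beyond which heading and both percentages stop improving. These criteria rest on limited greenhouse work, so we will include reference cultivars and repeat next winter.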